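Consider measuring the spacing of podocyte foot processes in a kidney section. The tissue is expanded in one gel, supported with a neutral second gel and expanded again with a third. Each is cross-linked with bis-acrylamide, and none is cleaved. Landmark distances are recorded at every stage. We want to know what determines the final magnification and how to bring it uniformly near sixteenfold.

Write final expansion as E = R × S, where R is the enlargement retained at the last casting and S is subsequent swelling. S depends on chains rearranging. Singly reacted bis leaves network-bound vinyl groups, which later chains incorporate, creating ties that should lower S or make it vary. Being bound, these groups cannot wash out and must be consumed before monomer returns.

Hence, between castings, apply 0.2% ammonium persulfate and 0.2% TEMED in water alone for 2.5 hours at 37 °C, then wash thoroughly. This argument predicts only a direction, so measure S with and without treatment.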